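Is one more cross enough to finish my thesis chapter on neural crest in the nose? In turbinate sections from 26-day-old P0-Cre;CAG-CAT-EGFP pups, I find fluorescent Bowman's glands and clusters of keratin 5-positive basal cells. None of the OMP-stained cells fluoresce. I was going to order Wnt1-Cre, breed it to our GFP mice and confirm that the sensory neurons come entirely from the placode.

Fluorescence requires both recombination and continued reporter expression. CAG-CAT-EGFP can leave these neurons blank under either driver, so your proposed cross could repeat a false negative. Breed P0-Cre to ROSA26-lacZ first, which can reveal a neuronal subset, and immunostain both reporters alongside OMP.

Before accepting any negative, use a ubiquitous Cre acting at the same stage as yours, and confirm that the reporter marks nearly all OMP-positive cells on day 26. Other groups' results are mixed, so verify the difference in your own pups.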